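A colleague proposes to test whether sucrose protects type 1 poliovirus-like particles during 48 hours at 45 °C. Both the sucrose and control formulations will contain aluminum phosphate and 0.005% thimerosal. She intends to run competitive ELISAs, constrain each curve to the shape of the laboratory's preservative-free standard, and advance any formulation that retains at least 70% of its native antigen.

A quick pass at 70% might credit a formulation with antigen it has lost. With this much thimerosal, curves peak lower and slope differently before heating begins, and the calculation treats less color as more antigen.

She should first assay diluted antigen-free placebo and unheated particles, with thimerosal present and absent. Dimmer placebo wells mean interference. The remedy to attempt then is reading each formulation against its own unheated portion, although that masks any earlier damage. She should apply the cutoff only after samples of known content come back at 80–120%.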